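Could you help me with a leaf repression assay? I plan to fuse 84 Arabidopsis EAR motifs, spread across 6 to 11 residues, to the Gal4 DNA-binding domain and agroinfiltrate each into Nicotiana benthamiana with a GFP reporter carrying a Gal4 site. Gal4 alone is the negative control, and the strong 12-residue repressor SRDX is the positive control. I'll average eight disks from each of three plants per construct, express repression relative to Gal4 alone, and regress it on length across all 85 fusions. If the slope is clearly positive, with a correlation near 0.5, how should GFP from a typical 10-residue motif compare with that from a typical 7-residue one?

A positive slope means that longer motifs repress more, and so give less GFP. SRDX deserves a quick check, since it is both the longest motif and a strong repressor, and one such point can tilt a regression. Here, though, it is one of 85, and only one residue beyond the rest. If your lengths are spread fairly evenly, their standard deviation is about 1.7 residues, which puts SRDX about two standard deviations above the mean. Even if its repression were three standard deviations above average, it would contribute only roughly 2 × 3 / 85, or 0.07, to the correlation. A value near 0.5 therefore reflects a trend among the Arabidopsis motifs themselves.

Going from 7 to 10 residues spans about 1.8 standard deviations in length, which predicts roughly 0.9 standard deviations more repression. Length explains about a quarter of the variance, so individual motifs will overlap. A typical 10-residue motif should give lower GFP than a typical 7-residue one, by about three times your fitted slope on the repression scale.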